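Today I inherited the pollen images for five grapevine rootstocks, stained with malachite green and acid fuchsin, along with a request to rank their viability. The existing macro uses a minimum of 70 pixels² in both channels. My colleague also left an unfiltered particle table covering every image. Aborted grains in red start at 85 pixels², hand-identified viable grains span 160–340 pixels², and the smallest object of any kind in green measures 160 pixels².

I should run the macro as it stands, with 70 pixels² in both channels, and calculate 100 × green count / red count from each sample's summed images.

A common minimum causes trouble when viable grains carry little fuchsin-positive blobs, probably cytoplasm pushed out during staining. Those add to green but not to red, flattering whichever genotypes produce them. In that case I would move the green minimum up to just under the smallest real viable grain.

However, the table was made without a size filter, covers all five rootstocks, and contains nothing in green smaller than a viable grain. There are no small stained particles to remove. Moving the green minimum from 70 to 150 would select exactly the same objects. Meanwhile, 70 is comfortably under the 85 at which aborted grains begin, so my denominator keeps them.

I will aim for about 1,000 grains per sample, make my routine comparison with overlays and hand counts for each rootstock, and send off the ranking. I will label it as viability by staining, since these images cannot tell me what germinates.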